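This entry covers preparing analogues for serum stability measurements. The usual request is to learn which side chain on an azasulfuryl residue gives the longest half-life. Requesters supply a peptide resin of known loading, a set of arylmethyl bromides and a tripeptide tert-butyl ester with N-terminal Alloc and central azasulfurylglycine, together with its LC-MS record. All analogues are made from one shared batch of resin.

1. Install Fmoc on the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu and sodium carbonate. Otherwise, coupling may attach mainly the N-terminal residue, leaving you the wrong peptide to assay.
2. Free the acid with TFA, couple with DIC/HOBt, and cap while Fmoc still prevents acetylation of that nitrogen.
3. Expose the nitrogen with piperidine, then alkylate. Alloc keeps the N-terminus blocked.
4. Confirm both reactions by LC-MS before starting serum incubations. Truncated chains also pass the Kaiser test, and their proportion is uncertain outside the one peptide family examined.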